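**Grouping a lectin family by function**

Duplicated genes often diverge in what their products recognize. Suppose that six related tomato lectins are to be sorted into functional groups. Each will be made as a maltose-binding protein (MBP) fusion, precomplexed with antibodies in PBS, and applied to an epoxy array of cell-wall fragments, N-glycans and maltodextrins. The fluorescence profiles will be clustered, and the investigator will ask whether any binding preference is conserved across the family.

Clustering responds to shared signal, whatever its source. All six proteins carry MBP, which binds malto- and isomalto-oligosaccharides. Unless the tag is silenced, dissimilar lectins can look alike, and the tag's own preference can be reported as a conserved family trait. Scaling each profile to its brightest spot makes matters worse for weak binders, whose brightest spot may be due to the tag.

Adding 10 mM maltose does not settle the matter. Although this is roughly 10,000 times its dissociation constant, some tag signal remains on maltotriose and longer maltodextrins. Competition with maltotriose eliminates the visible signal, most likely because it binds MBP about sixfold more tightly. The choice of competitor thus has to be made before any profiles are collected.

1. Prepare every fusion in binding buffer containing 10 mM maltotriose. A suitable procedure is a 15-minute preincubation on ice with the detection antibodies in PBS (pH 7.4), 0.1% BSA and the sugar.
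2. Apply the mixtures to the arrays and maintain competitor throughout washing. One possibility is 1 mM maltotriose, although no optimum is established.
3. Probe control arrays with MBP alone, in the presence and absence of maltotriose, matching the molarity and detection used for the fusions. Maltodextrin signals should be present only in its absence. Remove persistent spots from all six profiles, or change the tag.
4. For each lectin, accept a glycan only if every replicate spot is positive and the blocked control is negative.
5. Treat glucose and α-glucan recognition separately, since maltotriose could inhibit it. Test it with MBP-free lectins and no competitor, and keep those glycans out of the matrix built from the fusions.
6. Cluster the filtered profiles, and describe a preference as conserved only when it meets these criteria in every member of the family.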